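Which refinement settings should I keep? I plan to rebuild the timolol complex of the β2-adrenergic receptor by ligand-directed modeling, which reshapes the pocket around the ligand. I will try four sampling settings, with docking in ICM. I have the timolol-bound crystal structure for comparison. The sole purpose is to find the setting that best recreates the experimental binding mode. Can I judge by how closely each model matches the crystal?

Most people would superimpose the receptors and calculate the ligand's root-mean-square deviation (RMSD) from its crystal position. For your purpose, that is correct.

Crystal agreement becomes misleading when it is used to choose a pocket for ranking binders above nonbinders. In β2 and adenosine A2A receptors refined this way and screened with ICM, some models with faithful poses rank compounds worse than the starting crystal, and some with different poses rank them better. That job calls for screening models with varied contacts alongside the crystal, and testing any pose cutoff on reserved compounds.

You only want to recreate timolol's binding mode, so resemblance to the crystal directly measures success.

Align each model to the crystal on the backbone atoms around the pocket. Without refitting the ligand, square the distances between its corresponding heavy atoms, average them and take the square root, allowing for symmetry-equivalent atoms. Compare the ionic contacts and hydrogen bonds as you normally would. Keep the setting that gives the lowest RMSD with those contacts intact.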